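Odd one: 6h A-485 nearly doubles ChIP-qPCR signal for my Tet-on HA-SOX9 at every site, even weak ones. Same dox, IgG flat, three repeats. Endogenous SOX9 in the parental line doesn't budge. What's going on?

My best bet is that A-485 is increasing the amount of HA-SOX9. The same dox doesn't guarantee the same expression, because the Tet promoter and the promoter driving rtTA can respond to p300/CBP inhibition differently from the native gene. A similar gain at every site, seen only with the transgene, fits a dosage effect.

Run an HA blot on a dilution series from vehicle and treated cells, loaded by cell number, alongside RT-qPCR for the transgene and rtTA.

- If RNA and protein both rise, the cassette is responding. Lower the dox in the A-485 arm until nuclear protein matches vehicle, then repeat the ChIP, confirming the match in the same batch of cells. Simply dividing ChIP signal by protein level is unreliable, because binding can be saturable or cooperative.
- If only protein rises, it is probably being stabilised, which a cycloheximide chase would test. Matching protein levels is still the fix.
- If total protein is unchanged, blot nuclear and chromatin fractions for redistribution. Also repeat the ChIP in the tagged line with your SOX9 antibody, since a gain seen only with HA points to tag accessibility.

Include a SOX9-negative region, because flat IgG doesn't exclude higher HA background, and confirm that H3K27ac falls in both lines. A useful cross-check is to double HA-SOX9 with dox alone and see whether that reproduces the gain.

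If matching proves fiddly, rely on endogenous SOX9 or tag the native locus. For now, I wouldn't conclude that p300/CBP restrains SOX9 binding.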